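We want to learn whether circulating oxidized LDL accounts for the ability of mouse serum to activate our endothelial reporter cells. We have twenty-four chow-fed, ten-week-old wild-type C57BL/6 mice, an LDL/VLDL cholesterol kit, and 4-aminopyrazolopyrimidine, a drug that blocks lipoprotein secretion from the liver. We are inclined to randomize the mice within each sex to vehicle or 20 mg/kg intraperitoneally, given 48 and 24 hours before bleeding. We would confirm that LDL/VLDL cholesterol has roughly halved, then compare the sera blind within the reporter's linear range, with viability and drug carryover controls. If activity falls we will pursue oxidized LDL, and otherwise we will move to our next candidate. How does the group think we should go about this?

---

Chow-fed wild-type mice carry most of their cholesterol in HDL. They have little LDL, only a small fraction of that is oxidized, and the liver rapidly clears heavily oxidized particles. The drug would therefore be acting on a very small pool, although a sensitive reporter might still detect it.

Suppose activity falls. Aminopyrazolopyrimidine lowers VLDL, native LDL and HDL together, along with their cargo, including the endothelial agonist sphingosine-1-phosphate. It also causes fatty liver and can injure the liver and reduce feeding. Any of these could change serum activity without involving oxidized LDL. The carryover and viability controls deal with residual drug and dying reporter cells, but they cannot separate these changes in the mouse.

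Suppose instead that activity holds steady. The kit measures cholesterol in the combined LDL/VLDL fraction, so a halving tells me little about the oxidized minority, which also depends on oxidant stress and residence time. Even if it did halve, and it supplied 40% of the signal, the total would drop by only 20%. Losing protective HDL or gaining inflammatory mediators could cancel that. Randomization and blinding would not help, because these effects come with the treatment.

Neither outcome would then support the decision attached to it. Since the activity is already present in collected serum, I can remove the candidate there and leave the liver out of it.

I am fairly confident that the drug experiment risks misleading you in either direction, so I would use untreated mice and split each serum between immunodepletion with an immobilized antibody to oxidized LDL and mock depletion with a matched control antibody. Confirm removal with an oxidized LDL assay suitable for mouse apoB particles. Because oxidation epitopes also occur on other carriers, test whether adding back oxidized LDL at its original concentration restores any lost activity. Pursue the candidate if activity falls and is rescued, and move on if verified removal leaves it intact.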